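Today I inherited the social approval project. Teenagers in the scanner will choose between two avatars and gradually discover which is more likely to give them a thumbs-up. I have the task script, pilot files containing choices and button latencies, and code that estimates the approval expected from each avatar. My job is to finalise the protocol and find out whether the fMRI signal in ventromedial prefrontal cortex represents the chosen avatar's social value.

What else grows as an avatar proves friendly? The teenager becomes surer of the pick. This region tracks confidence too, so a value-only analysis could mislabel it, and nothing in my files measures it.

I'll add a rating between every choice and its feedback: how likely is it, from 50% to 100%, that you picked the better avatar? Then I'll z-score ratings and chosen values within participant and run, and let both modulate avatar onset in one GLM, with orthogonalisation off. I'll compare their coefficients, and claim social value beyond confidence only if value's coefficient reliably exceeds zero.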